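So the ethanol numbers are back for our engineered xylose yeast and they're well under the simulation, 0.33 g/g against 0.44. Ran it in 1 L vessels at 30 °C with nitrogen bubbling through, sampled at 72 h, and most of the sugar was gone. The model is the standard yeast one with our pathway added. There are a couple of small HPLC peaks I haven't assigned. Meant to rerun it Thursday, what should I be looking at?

Identify those peaks first, because my best bet is xylitol and glycerol, especially if your pathway uses xylose reductase and xylitol dehydrogenase. Their cofactor mismatch leaves surplus NADH without oxygen, which the model can sidestep by choosing ideal cofactors. Before Thursday, run xylitol, glycerol, acetate and xylulose standards and spike an old sample. Quantify by refractive index, since polyols barely show in UV.

Next is ethanol stripping, which can be substantial over 72 hours of sparging and is the leading suspect if the peaks really are minor. Run a cell-free vessel with your expected ethanol concentration at the same gas flow and temperature, and use its loss rate to correct the yield. For the rerun, chill the condenser to about 4 °C, add a cold water trap and keep nitrogen low, around 0.05 to 0.1 vvm.

Also check that 0.33 is per gram of sugar consumed, since leftover xylose would understate it. Sample every 8 to 12 hours, including time zero, and measure dry weight and CO2 if you can.

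A carbon balance that closes once you include the peaks means byproducts, while a remaining gap suggests stripping. If it's xylitol, constrain the model to your reductase's cofactor preference, and consider an NADH-preferring reductase or xylose isomerase for the strain. Yields around 0.33 are common with the reductase route.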